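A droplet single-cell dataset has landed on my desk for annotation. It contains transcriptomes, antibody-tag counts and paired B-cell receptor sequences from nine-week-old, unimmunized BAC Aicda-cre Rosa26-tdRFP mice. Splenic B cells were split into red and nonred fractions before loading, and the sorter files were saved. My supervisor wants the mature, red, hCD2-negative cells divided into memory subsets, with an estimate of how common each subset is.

Before naming clusters, I need to know how many cells were already red when they matured. This driver can act during development, so a large red IgM⁺IgD⁺ cluster might simply be naive. Dropping the transitional cluster would leave it untouched, and I could end up announcing it as a new memory subset.

The two fractions were loaded separately, so their sequenced cell counts will not give labeling rates. I will use the sorter files, or stain matched mice if those lack the markers. Red frequency in T2 cells divided by red frequency in mature non-germinal-center cells approximates the developmental share, assuming constant labeling and equal survival. Findings elsewhere are inconsistent, which is another reason to measure ours.

Then each resting cell must earn its annotation through a switched isotype, convincing somatic mutations, or CD73, CD80 or PD-L2 tags outside the marginal zone cluster. The rest will be called "labeled, history unknown" and left out of the subset percentages. That will exclude some genuine memory, and I will say so in the legend.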